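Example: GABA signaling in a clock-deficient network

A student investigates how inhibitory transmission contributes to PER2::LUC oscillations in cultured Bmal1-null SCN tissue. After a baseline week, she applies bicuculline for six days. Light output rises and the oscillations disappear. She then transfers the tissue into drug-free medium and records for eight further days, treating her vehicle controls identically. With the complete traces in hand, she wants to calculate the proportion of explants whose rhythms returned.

She can calculate it from the existing recordings. A second washout is usually needed when this mutant has spent days in MDL-12,330A or H-89, because one medium change rarely restarts it. Her drug was bicuculline, after which mutant rhythms return within one to two days, so a single change and eight days of observation suffice. Allowing for that short delay, she should subtract drift and count the explants showing repeated peaks at intervals comparable to their own irregular baselines. Brightness alone says nothing about whether an explant is rhythmic.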